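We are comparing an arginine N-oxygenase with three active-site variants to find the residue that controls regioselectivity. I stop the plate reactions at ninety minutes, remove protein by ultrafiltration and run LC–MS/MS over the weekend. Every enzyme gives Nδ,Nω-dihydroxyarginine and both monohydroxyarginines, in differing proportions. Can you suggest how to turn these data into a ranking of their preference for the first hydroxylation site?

Normally you would rank the Nδ-to-Nω ratios, but dihydroxyarginine can decay into monohydroxyarginine while the plate waits. Those ratios may partly reflect queue position and dihydroxy yield, which enzyme-free wells cannot reveal.

Run fresh filtrates promptly after equal delays, including an internal standard. Store them at room temperature and remeasure both isomers hours later, the following day and after a week. Growth accompanying dihydroxyarginine loss identifies a nonenzymatic contribution, without excluding direct synthesis. Rank by those ratios only if that contribution is negligible over your incubation and handling time, or corrected for.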